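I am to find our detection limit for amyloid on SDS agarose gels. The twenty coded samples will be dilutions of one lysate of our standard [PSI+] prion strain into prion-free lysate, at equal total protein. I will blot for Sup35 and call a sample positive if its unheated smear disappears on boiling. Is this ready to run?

Uneven loading is the first thing anyone would query, but total protein is matched. What makes me pause is judging coded samples by an all-or-nothing pattern, which can exclude an unusual class of true positives. In bacterial community sequencing, a cutoff tuned on abundant control species deletes real rare ones. With unfamiliar prion domains, my rule could likewise reject amyloids that survive boiling or enter the gel only after it.

That requires some samples to hold a different sort of amyloid from the one the rule describes. All my polymer comes from one tube of the textbook prion, and only its amount varies. Faint smears will eventually vanish, but that is the limit I am measuring. I will run the series and score collapse as written.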